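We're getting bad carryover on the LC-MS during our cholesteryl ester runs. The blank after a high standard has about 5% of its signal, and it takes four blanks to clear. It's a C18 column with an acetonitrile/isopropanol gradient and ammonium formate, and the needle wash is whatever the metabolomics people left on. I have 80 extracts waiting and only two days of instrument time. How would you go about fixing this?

Change the needle wash first. Metabolomics washes are usually water with methanol or acetonitrile, which barely dissolves cholesteryl esters. Use straight isopropanol, purge the wash lines thoroughly, and wash for 15 to 20 seconds before and after injection, including the needle interior if your autosampler allows. If there is a separate weak wash, match it to your starting mobile phase.

Then spend about an hour locating any remaining carryover. Run a high standard, a gradient with no injection (bypassing the autosampler if possible), and a solvent blank from a fresh vial. Peaks in the no-injection run point to the column, while peaks that return with the blank point to the injector.

The column is my second suspect, since these esters elute very late. Flush with isopropanol for 30 minutes at reduced flow and 50 to 55°C, within its pressure and temperature limits, and replace the guard. Then hold at 99% B for five to ten column volumes after the last ester, with B around 90:10 isopropanol/acetonitrile plus your usual formate. If the injector stays dirty despite the new wash, suspect a worn needle seat or rotor seal. Switch the valve a few times during the high-organic hold, and replace those parts if spares are handy.

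Also lower your top standard to just above your highest expected sample, because overloading makes all of this worse. Aim for a following blank below 20% of your lowest standard's signal.

Cap troubleshooting at half a day. At 20 minutes per run, the extracts take about 27 hours, leaving roughly nine for standards, QCs and blanks. If some carryover persists, run standards from low to high with four blanks afterward, group samples by expected concentration, and randomize within those groups. Add a blank every ten samples, and reinject any sample where the preceding one could contribute more than about 5% of its signal. I wouldn't subtract carryover, as it is too variable.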